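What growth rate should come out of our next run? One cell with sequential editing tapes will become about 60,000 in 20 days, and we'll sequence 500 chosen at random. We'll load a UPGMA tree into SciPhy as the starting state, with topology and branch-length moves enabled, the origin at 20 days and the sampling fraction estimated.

Sequencing under 1% may seem risky, but a random sample should mainly cost precision. Passing a clustering tree to an editing model does resemble a known trap, in which an imposed error leaks into the free parameters. A plastic's pollutant uptake curve, pinned to zero despite an early burst, yields an inflated rate constant that way. Likewise, re-dating a frozen UPGMA topology can more than double growth, probably because misplaced cells force early divisions.

That requires cells to be stuck where clustering put them. Yours can move, so this is already joint inference, and the sampling fraction isn't imposed either. Run it to convergence as planned. Expect net growth near ln(60,000)/20, about 0.55 per day, and report it with its interval.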